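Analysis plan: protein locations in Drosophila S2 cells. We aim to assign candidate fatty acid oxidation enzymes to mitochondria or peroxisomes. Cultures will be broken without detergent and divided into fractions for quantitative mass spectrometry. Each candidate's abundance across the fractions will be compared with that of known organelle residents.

We will pilot finely stepped differential centrifugation, collecting nine successively harder pellets and the supernatant. In one gently lysed human line, this separates the pair better than 8–18% iodixanol, although that gradient distinguishes them and resolves more overall. The advantage is unestablished in flies, and laboratories' results differ. We will therefore blot all fractions for both organelles, endoplasmic reticulum, lysosomes and endosomes. We will proceed if both targets are reproducibly distinct from each other and the rest. Otherwise, we will try pelleting followed by denser iodixanol, which works in mouse liver.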